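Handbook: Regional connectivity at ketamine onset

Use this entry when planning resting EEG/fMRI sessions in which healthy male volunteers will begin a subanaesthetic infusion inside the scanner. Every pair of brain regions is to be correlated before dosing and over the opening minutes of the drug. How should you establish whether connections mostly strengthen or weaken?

Most people would regress out tissue or physiological signals and stop. That yields mostly increases, whereas independent component analysis (ICA) denoising yields mostly decreases.

1. Fit your model with and without ICA noise regressors, since one pipeline hides the reversal.
2. Refit with equally many phase-randomised copies instead (each correlating below 0.1 with its original), to test regressor count alone.
3. Compare the balance of significant increases and decreases, reporting one direction if all agree.
4. Otherwise, since ICA may also remove neural signal, publish the results together as dependent on cleaning.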